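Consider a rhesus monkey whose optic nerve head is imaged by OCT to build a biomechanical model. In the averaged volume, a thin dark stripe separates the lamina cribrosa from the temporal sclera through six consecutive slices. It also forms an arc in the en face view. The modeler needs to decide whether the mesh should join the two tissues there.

Start from what sets pixel brightness. Returning light interferes only with the matching polarization of the reference. Write its complex components in two orthogonal channels as E1 and E2. A reference shared equally between them gives

I ∝ |E1 + E2|² = |E1|² + |E2|² + 2|E1||E2|cos δ,

where δ is their relative phase.

Birefringent scleral collagen alters these components. With similar amplitudes and δ near 180°, the terms cancel, although plenty of light returns. Since collagen organization is stable and extends across slices, the darkness can survive averaging and form an en face arc.

Dropping the cross term leaves |E1|² + |E2|², the total power, whatever the polarization. The procedure follows:

1. Acquire a dense volume with polarization-diversity detection and equal reference powers.
2. Find the stripe in |E1 + E2|², establishing the correct location.
3. View that slice, and the matching en face plane, in |E1|² + |E2|².

Join the mesh if the stripe fills. An unshadowed stripe that remains supports separation. Without two channels, label it suspected disinsertion, with birefringence not ruled out.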